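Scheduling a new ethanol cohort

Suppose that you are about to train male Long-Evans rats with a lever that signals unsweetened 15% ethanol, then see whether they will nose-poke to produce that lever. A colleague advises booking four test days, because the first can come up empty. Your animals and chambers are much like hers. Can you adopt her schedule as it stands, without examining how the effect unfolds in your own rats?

Adopt the schedule, but verify the timing, because findings vary between laboratories. In this preparation, the opening test can miss conditioned reinforcement. Only sign-trackers, the rats that engage the lever in training, favor the active aperture, and only on some later days.

1. Book four consecutive daily tests without ethanol. No particular day is dependable, and brief aperture habituation doesn't secure an effect on the first. A single day commonly suffices for food cues, so don't borrow that timetable.
2. Classify sign-trackers from the training records, so that test results cannot influence your selection.
3. Include rats given the lever and ethanol unpaired. They develop no preference and provide your baseline.
4. Specify group comparisons of active minus inactive pokes in advance, and correct for their number, since repeated looks invite false positives.
5. Graph that difference by day and group with confidence intervals, keeping sign-trackers separate. This reveals your own timing without extra animals.

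Run all four days, and review the graph before scheduling a second cohort.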